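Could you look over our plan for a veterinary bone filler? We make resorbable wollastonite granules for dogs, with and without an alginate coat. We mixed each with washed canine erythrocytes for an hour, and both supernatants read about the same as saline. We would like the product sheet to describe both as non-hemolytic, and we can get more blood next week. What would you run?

Use that blood to compare one hour with 24 hours. Wollastonite keeps reacting with the fluid around it, so two clear supernatants early on can conceal substantial, unequal damage later.

Prepare independent triplicates for each duration, holding granule mass, buffer and cell suspension volume fixed. Include a saline control, a water-lysed control and granules without cells for each duration. Otherwise, ordinary overnight cell deterioration will be blamed on your filler.

After incubation at 37 °C, centrifuge, then recentrifuge the supernatant. Subtract the 700 nm absorbance from the 541 nm absorbance and remove the corresponding blank. Percent hemolysis is 100 × (sample − saline)/(water − saline), using tubes of equal age. Check pH, confirm that the granules do not deplete hemoglobin from dilute lysate over a day, and start again with fresher blood if the saline control reddens.

Put both readings on the sheet, and assess the alginate by the second. Support for this approach is limited and may not carry over to your material. Late lysis would justify further testing without establishing harm to dogs.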